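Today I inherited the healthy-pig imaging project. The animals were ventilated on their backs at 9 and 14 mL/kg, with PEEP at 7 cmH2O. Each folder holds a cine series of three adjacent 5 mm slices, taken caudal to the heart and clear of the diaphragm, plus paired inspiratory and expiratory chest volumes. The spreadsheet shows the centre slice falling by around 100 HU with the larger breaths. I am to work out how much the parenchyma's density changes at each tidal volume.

Before I trust that column, I need to ask whether both frames show the same parenchyma. They don't quite, because the lung moves towards the tail as it fills while the plane stays put.

What replaces it? My first guess would be airier cranial lung, inflating the fall. But the movement is only a few millimetres, and over that distance pig lung here becomes denser towards the hila, at around 3 HU/mm. The incoming tissue should raise the inspiratory reading, so the spreadsheet probably understates the change, perhaps by 5–15 HU. Not every lab finds the same thing, which makes the gradient my first job.

I'll strip out large vessels and bronchi identically in all three slices, then regress their inspiratory means on position. That gives g, positive for denser cranially. It must come from the cine series, since held breaths allow extra recruitment.

Next I'll deformably register expiration to inspiration in the chest volumes, look over the alignment, and average the centre slice's caudal displacement to get d. Each tidal volume needs its own value, as would any further PEEP. I'll also split the slice from ventral to dorsal, because healthy lungs move most in the middle and dependent thirds.

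Then I'll apply tissue change = observed change − g × d, with changes defined as inspiration minus expiration. Supposing g is 2.8 HU/mm and d is 5 mm, −100 HU turns into −114 HU.

This adjustment hasn't been directly validated, so I'll see whether it accounts for the gap between tracked-tissue and fixed-plane changes in the volumes. I won't use the slice-to-whole-lung gap, which mixes in regional and breath-hold differences.

My table will show both raw and adjusted values. Wherever registration fails, I'll label the fall as fixed-plane and probably conservative.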